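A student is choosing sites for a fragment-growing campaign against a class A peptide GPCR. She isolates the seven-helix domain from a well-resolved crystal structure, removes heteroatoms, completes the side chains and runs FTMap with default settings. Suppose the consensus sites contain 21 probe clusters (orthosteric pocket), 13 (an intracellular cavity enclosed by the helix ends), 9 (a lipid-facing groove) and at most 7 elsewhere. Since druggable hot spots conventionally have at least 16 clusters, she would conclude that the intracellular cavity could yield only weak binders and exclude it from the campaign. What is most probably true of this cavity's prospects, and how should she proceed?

The conventional reading is that 16 or more probe clusters mark a druggable hot spot, so a site with 13 should support only modest affinity. That threshold, however, comes mainly from soluble proteins, and it matters whether the count means the same thing here.

FTMap retains a limited number of low-energy clusters for each probe type across the whole protein. Sites therefore compete for a fixed supply, and a count reflects both a site's quality and the strength of its rivals. This receptor has a large orthosteric pocket that takes 21 clusters. It also presents a hydrophobic belt that would normally be buried in membrane, where one groove takes another 9. A good intracellular pocket could easily fall below 16 under that competition, and reaching 13 despite it is encouraging.

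The cavity might instead be an artefact of preparation. Missing side chains could create a false hollow, but these were completed in a well-resolved structure. Trimming loops or helix 8 could alter its rim, although enclosure by the helix ends argues for a real pocket. Its location is also favourable, since chemokine receptors such as CCR2 and CCR9, themselves class A peptide GPCRs, bind potent small-molecule antagonists on this face. Ligands would have to cross the membrane, but that constrains their design without limiting their affinity.

The cavity is therefore probably underrated and may well support high-affinity allosteric ligands, although the map alone cannot establish that. She should keep it in the campaign and rerun FTMap with the orthosteric pocket and lipid-facing surface masked. Because masking tends to raise counts at whatever sites remain, she should then judge it by whether a compact main hot spot has neighbouring hot spots within reach of a growing fragment, rather than by whether it crosses 16.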